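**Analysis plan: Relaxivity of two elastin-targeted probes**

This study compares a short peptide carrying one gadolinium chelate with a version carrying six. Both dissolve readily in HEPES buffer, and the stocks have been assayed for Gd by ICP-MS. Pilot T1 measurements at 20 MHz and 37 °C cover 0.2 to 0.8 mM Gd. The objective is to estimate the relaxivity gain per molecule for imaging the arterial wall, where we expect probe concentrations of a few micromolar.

**Rationale.** A single slope over the pilot range could overstate dilute relaxivity, because peptide self-association slows rotation and may raise r1 about twofold across two decades of concentration. Support for this is limited and indirect, so both compounds will be tested.

**Samples.** We will measure 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd. The blank and two lowest levels will be prepared in triplicate, since blank bias produces a spurious trend proportional to 1/c.

**Primary analysis.** Each sample will yield its own r1(c) = [1/T1(c) − 1/T1(buffer)]/c, in mM⁻¹ s⁻¹. Values will be plotted against log c with propagated errors.

**Decision rule.** A linear fit will be reported only where r1 is constant within error. For a rising profile, we will report all values with their concentrations and adopt the dilute plateau. Absent a plateau, the lowest reliable value will be labeled a probable upper bound.

**Comparison.** Dilute values will be multiplied by one or six, as appropriate, before taking their ratio. That ratio will describe the probes in buffer and will not establish arterial contrast.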